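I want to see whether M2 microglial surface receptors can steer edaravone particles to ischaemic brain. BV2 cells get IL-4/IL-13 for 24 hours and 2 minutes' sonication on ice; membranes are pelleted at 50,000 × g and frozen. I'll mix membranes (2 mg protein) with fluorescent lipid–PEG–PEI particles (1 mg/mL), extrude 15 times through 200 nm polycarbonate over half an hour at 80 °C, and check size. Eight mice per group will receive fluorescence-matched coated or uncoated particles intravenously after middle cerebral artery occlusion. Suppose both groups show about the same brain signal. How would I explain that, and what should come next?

Membrane coating can steer a particle through receptors only if those proteins remain folded and face outward. Extrusion wraps membrane around the core mechanically, and fifteen passes would normally leave most of its proteins in place. The damaging step here is the temperature. Most mammalian membrane proteins unfold at roughly 45–70 °C, so half an hour at 80 °C should irreversibly denature and aggregate most integrins and chemokine receptors. The lipids will still form a coat, so particle size could look fine, and a gel could still show the expected bands.

The likeliest explanation for equal brain signals is therefore that the coated particles had few working receptors. Both formulations would enter the infarct mainly by leaking through the damaged blood–brain barrier. The result would leave open whether intact M2 receptors can target ischaemic tissue.

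I would change the coating step before using any mice. If the lipid core needs heat, form it first, cool it, and then extrude it with the membranes at room temperature or up to 37 °C, with protease inhibitors present during membrane isolation. Next, compare binding to TNF-activated brain endothelial cells using gently coated, 80 °C-treated and uncoated particles, with an integrin-blocking antibody to test receptor dependence. If the gentle preparation binds specifically, take it into the stroke model and measure ischaemic-to-contralateral signal in perfused brains, keeping the heated preparation as a denatured-coat control.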